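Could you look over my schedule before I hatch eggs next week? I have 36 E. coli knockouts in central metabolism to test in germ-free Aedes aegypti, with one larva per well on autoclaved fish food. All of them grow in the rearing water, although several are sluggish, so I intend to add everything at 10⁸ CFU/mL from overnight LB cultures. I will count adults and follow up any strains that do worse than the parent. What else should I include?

Change the starting dose to about 10³ CFU/mL for all 36 strains. At 10⁸, larvae receive a large meal of LB-grown cells, which probably makes up for missing pathways. A mutant that would cost you a third to half of your adults can then look perfectly normal and never reach your follow-up.

This rests on few mutants, so first try the parent at 10³, 10⁴, 10⁶ and 10⁸ alongside uninoculated wells, and take the lowest dependable dose. For 20 mL at 10³, dilute a washed 10⁹ CFU/mL suspension 10,000-fold and include 200 µL. Plate it to check, and keep rations equal.

Deal with the sluggish strains by counting them. Plate water throughout rearing, and plate washed larvae, including fourth instars. If development suffers while counts match the parent's, suspect a metabolic contribution. If counts are low too, try intermediate doses before deciding.

Score timing, stalls and pupal deaths as well as adults, and fit adulthood with a binomial mixed model with experiment and flask as random effects. Finally, test your hits for rescue at 10⁸ and confirm them by complementation.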